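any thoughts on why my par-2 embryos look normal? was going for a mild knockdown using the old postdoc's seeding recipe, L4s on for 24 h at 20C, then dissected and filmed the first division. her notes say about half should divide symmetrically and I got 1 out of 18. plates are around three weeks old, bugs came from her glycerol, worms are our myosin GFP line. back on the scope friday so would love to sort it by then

My best bet is weak induction from the three-week-old plates, which could push an already mild knockdown below threshold. Pour fresh NGM with 1 mM IPTG and 25 µg/ml carbenicillin, seed from a fresh culture, and induce overnight at room temperature. If time is short, top up the old plates with fresh IPTG.

Next is timing, since 24 h at 20°C can be marginal, especially with young L4s. Put L4s on Wednesday for 40 to 48 h, and another batch on Thursday for 24 h. If her recipe dilutes the clone with vector, run undiluted alongside at both times, plus one old plate set up as before.

If fresh plates restore her numbers at 24 h, it was the plates. If only longer or undiluted feeding works, you needed more dose. If even undiluted at 48 h looks normal, suspect the stock, so restreak, sequence the insert and get a fresh copy if needed.

On Friday, film the strongest condition first and work down to whichever gives about half symmetric. Keep recording through the second division, because synchronous AB and P1 divisions or a transverse P1 spindle can reveal partial knockdown. Check your existing movies for myosin returning to the posterior cortex during maintenance, too, as you may have more than one hit already.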